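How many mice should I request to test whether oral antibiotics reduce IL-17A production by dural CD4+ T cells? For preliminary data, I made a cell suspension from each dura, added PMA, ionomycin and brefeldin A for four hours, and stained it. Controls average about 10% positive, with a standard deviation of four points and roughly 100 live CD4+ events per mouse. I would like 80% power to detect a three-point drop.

Revisit the preparation before using that standard deviation. Counting error is √(p(1−p)/n), which is three points for p = 0.10 and n = 100. It accounts for about 9 of your 16 units of variance, so more surviving cells could reduce the mice needed.

Stimulating dura before dissociating it is reported to preserve viability substantially better than your sequence. Incubate each whole membrane in medium with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for 4 hours at 37°C. Follow with 30 minutes in 2.5 mg/mL collagenase D and 125 µg/mL DNase I at 37°C, then filter, wash and stain.

Only one laboratory's unquantified experience supports this, so assume no particular gain. Pilot both sequences on matched duras, recording viability, absolute live CD4+ numbers and signal over an intact control given just brefeldin A. Re-estimate the mean too, because selective death may have skewed it.

Then use approximately 16 × (SD/difference)² mice per group for 80% power at two-sided 5% significance. Your present figures would require about 29.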